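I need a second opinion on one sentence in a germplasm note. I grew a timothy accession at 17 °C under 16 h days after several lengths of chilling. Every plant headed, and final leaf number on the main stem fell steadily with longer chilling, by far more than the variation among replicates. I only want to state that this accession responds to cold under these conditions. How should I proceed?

Go ahead and report the response. Plot mean final leaf number against chilling duration, and give the difference between unchilled and chilled plants with its confidence interval.

Leaf counts mislead in timothy when they stay flat and someone concludes that cold does nothing, since heading can change greatly without them. Yours clearly fell, and on plants that all headed, so the usual reading holds: chilled shoots switched to flowering after making fewer leaves. Keep the 16 h photoperiod in your sentence, because the effect of cold depends on daylength.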